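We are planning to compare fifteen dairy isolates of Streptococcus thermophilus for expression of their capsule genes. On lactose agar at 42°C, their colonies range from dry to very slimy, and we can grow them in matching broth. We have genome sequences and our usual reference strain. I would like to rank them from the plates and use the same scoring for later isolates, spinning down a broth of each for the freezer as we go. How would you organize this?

Colony slime and capsule gene expression are different measurements, and they can disagree. Among E. coli K-12 mutants selected for poor pelleting and grown at 30°C in LB with glycerol, the slimiest has the lowest expression in broth, and attached polymer keeps cells from pelleting. Whether your species behaves that way is unsettled. If it does, you would underrate strong expressers and pour away cells, so test a subset first.

1. Choose several slimy isolates, from slightly to extremely so. Leave the dry ones out of this comparison, since they can make the two rankings appear to agree even when slime says nothing useful about the rest.

2. Record their order on plates. Grow them and your reference strain in the matching broth at 42°C, and sample during exponential growth and at 24 hours in case the order changes.

3. Spin 1 ml of each at 3,300 × g for 10 minutes. Compare mid-depth turbidity with the starting value, using a strain that pellets well as a control. If a culture clears and pellets like the control, harvest with at least that spin. If it does not, save the liquid, try a harder, longer spin, and verify cell recovery. Do this for the freezer cultures too.

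4. Pick a capsule gene shared by the isolates, and measure it by quantitative reverse-transcription PCR (RT-qPCR). Divide its abundance by that of 16S rRNA, then by the same ratio in your reference strain. This ranks expression and does not give the amount of polymer.

5. Set the expression order beside the plate order at each sampling time.

If you cannot run the PCR, describe the colonies and leave expression unranked. If the orders agree, use plates as a rough guide for those strains under those conditions, and repeat the comparison before extending it to new isolates. If they disagree, rank the collection by RT-qPCR.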